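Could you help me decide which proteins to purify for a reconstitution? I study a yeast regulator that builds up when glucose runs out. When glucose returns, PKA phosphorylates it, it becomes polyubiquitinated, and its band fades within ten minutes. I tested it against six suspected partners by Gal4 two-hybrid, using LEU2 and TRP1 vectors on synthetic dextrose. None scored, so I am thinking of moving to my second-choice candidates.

Keep those six for now. Your plates supply glucose, which probably sends the regulator to the proteasome before it can activate a reporter. Shutting down PKA would be a poor remedy because the cells need it to grow. Stop the destruction itself.

1. Make dextrose agar lacking leucine and tryptophan, plus one version also lacking histidine and another also lacking adenine.
2. Once it cools to 55°C, bring it to 75 µM MG-132, 0.5% DMSO and 0.003% SDS. Without the detergent, little inhibitor enters ordinary yeast. Pour a second set omitting only MG-132.
3. Spot each pair and your positive and negative controls in tenfold steps from OD600 1. Allow three days at 30°C.
4. Shortlist pairs that exceed the negative control on either selection, provided growth without reporter selection is similar.
5. Before discarding any candidate, check by immunoblot that treatment increased your regulator. These concentrations have not been optimized.

Purify the shortlisted partners first. Testing them in vitro also guards against indirect effects, since MG-132 preserves many proteins.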